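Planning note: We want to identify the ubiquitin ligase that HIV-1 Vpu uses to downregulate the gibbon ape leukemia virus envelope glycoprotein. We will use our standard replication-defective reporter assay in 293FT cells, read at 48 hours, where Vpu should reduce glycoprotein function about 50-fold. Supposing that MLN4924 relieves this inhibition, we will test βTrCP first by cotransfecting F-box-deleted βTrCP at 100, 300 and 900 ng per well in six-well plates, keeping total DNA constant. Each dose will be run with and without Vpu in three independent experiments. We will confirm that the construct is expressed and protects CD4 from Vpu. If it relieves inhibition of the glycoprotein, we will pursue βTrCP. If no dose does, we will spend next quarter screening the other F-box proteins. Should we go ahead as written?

What would relief by MLN4924 tell me? It would implicate a cullin-RING ligase, though not necessarily one using an F-box protein. βTrCP is still the sensible first candidate because phosphorylated Vpu binds it directly.

Could dosing or nonspecific effects mislead me? Constant DNA, three doses and matched wells without Vpu cover most of that, and a 50-fold window should reveal partial rescue. Could βTrCP2 substitute for βTrCP1? The truncated protein should exclude both by occupying their shared site on Vpu, provided it occupies enough Vpu.

What happens to the glycoprotein then? It may still bind Vpu, now carrying a bulky, inactive adaptor. To register as rescued, it must leave the ER, be processed, reach budding particles and mediate entry. It could escape ubiquitination yet remain trapped. Doesn't MLN4924 rescue exclude that? It argues against trapping by Vpu alone, but cannot test a complex formed only when the truncated protein is overexpressed.

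Wouldn't the CD4 control catch this? Not necessarily. CD4 can be spared from degradation while still held inside the cell, and even restored surface CD4 would not show that a different target escapes. Residual ligase activity might also suffice against the glycoprotein while sparing most CD4. I therefore see a risk of a false negative with every planned control passing.

What would distinguish these possibilities? Removing endogenous βTrCP tests the requirement without loading Vpu with an inactive partner, although both paralogs must then go.

So should you go ahead? I would run the titration but change the decision rule. Before a negative result triggers the screen, deplete βTrCP1 and βTrCP2 together, verify their loss, and repeat the assay with and without Vpu. Screen only if inhibition survives that. I am fairly confident that βTrCP will prove responsible, and much less sure that the truncated construct will reveal it.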